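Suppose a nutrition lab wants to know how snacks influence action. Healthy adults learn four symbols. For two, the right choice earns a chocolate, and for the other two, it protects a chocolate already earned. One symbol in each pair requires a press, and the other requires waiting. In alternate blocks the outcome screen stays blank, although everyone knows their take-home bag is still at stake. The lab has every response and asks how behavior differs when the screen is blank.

You might think that chocolate out of sight loses its pull. But the symbols keep their learned value, and your prediction should be a larger Pavlovian bias, meaning a stronger tendency to act for gains and hold back under threat of loss. Allow for an increase of a third to a half. That expectation rests on slim evidence and needs testing with food.

Start by computing accuracy for every person, condition and block. Take go-to-win minus go-to-avoid, and add nogo-to-avoid minus nogo-to-win. That is your bias. Keep blank and feedback blocks apart, and use only the latter for comparison with experiments that always show outcomes.

Second, fit a mixed model of accuracy on action, valence, block type and centered block number, with all interactions. Give nogo, avoid and blank the value +0.5, and the others −0.5. A positive action by valence by block type term now means more bias in blank blocks. Let that slope vary across participants if the data allow, or you may overstate your precision.

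Third, estimate the time trend. Blank blocks come later, and you cannot assume practice shrinks the bias.

Fourth, and this matters most, report how each condition changes, along with overall accuracy and go minus nogo accuracy. Imagine pressing drops mainly for loss symbols. Go-to-avoid gets worse, nogo-to-avoid gets better, and both push your score upward. Your volunteers can become more biased and more accurate together.

Fifth, check the result. Trial-level logistic regression tells you whether it depends on using percentages. Comparing blank blocks with their neighbors helps expose nonlinear learning.

Finally, ask why. Invisible consequences may lower perceived control. Or people may grow reluctant to press while go-to-win remains at ceiling. Compare learning models that let go bias, Pavlovian weight or both differ by block type, and measure or manipulate perceived control. The interaction alone cannot choose between these accounts.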